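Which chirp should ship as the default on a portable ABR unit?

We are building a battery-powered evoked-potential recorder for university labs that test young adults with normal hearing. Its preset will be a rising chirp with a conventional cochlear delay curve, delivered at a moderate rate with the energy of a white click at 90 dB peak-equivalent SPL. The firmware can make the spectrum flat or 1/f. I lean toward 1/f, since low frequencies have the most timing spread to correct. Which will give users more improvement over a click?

Best answer: Ship the flat, white one.

Your argument assumes that a chirp, by offsetting the travelling-wave delay, only moves each cochlear region's response in time. At this level, the responses can also change size. Against a matched click, either spectrum enlarges the contribution from below 0.5 kHz by roughly 40%, so 1/f earns no extra percentage there. Meanwhile, the 1/f chirp shrinks the higher bands, by up to a third at the base, where a white chirp changes little. Your users would get a much smaller wave-V gain and hardly any for wave I.

The likeliest culprit is that loud low frequencies reach the base too, and the chirp delivers them out of step with its high-frequency drive, although adaptation or suppression could also do it.

For the preset, span 0.25–8 kHz, compensate a delay of 4.54 × f^(−0.436) ms with f in kHz, and present 20 stimuli per second at your planned energy. Include a click of identical spectrum and energy so that users can record a fair comparison, and make white the factory setting.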